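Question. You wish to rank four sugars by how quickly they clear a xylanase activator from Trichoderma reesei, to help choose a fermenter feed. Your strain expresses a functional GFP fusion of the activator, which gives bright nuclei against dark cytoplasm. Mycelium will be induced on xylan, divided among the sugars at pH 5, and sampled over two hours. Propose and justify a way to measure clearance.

Model answer. The convenient readout is the tag, but the process being timed is the destruction of what carries it. Whenever a label is tougher than its carrier, its disappearance lags behind the carrier's, and persistence is overestimated. Cells tracked with a radioactive metal illustrate this: the metal escapes from dying cells and lodges in bone, where a scanner reports cells that aren't there.

Here the tough label is GFP, which resists proteases. Imaging could make clearance look slow, and a sugar that removes the activator efficiently might be rejected. The ranking isn't safe either, since the leftover signal need not be equal on every sugar.

Dark cytoplasm offers no assurance. In this fungus, GFP can survive degradation of the activator and apparently remain in the nucleus, so the two must be distinguished by size. At every sampling time, image each culture and freeze biomass immediately. Extract cold with protease inhibitors and blot about 20 µg per lane with anti-GFP, including an untagged strain and retaining the 27 kDa region where free GFP runs. Quantify unsaturated bands, and rank the sugars by the decline of the loading-normalized full-length fusion.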